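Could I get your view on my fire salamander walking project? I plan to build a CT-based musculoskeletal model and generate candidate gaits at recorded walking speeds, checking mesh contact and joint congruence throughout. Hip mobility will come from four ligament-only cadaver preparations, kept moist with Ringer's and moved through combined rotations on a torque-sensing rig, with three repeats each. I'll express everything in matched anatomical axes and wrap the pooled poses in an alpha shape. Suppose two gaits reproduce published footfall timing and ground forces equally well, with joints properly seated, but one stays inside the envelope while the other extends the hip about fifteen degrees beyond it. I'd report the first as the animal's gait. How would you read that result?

An alpha shape encloses the poses that the rig happened to visit. Its boundary may mark ligament tension, but it may also mark the chosen torque limit, a fixture constraint or an unsampled combination of rotations. If there were no anatomical barrier at the disputed pose, the envelope could look exactly the same simply because the femur was never taken there.

Some alternative explanations are reasonably well covered. Matched axes reduce coordinate mismatch, Ringer's limits stiffening from drying, and the contact and congruence checks exclude gaits that depend on dislocation. Removing muscle generally increases passive mobility, which favours treating a true ligament limit as an outer bound.

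However, a salamander hip is small, cartilaginous and compliant, so resistance may rise gradually without a sharp stop. Muscle forces and body weight could carry it beyond the angle reached at a modest test torque. Available extension also depends on simultaneous abduction and long-axis rotation, and repeated sweeps can miss the same combination. Together with the choice of alpha and variation among four animals, these effects could plausibly account for fifteen degrees. Conversely, lying inside the envelope shows only that a pose is attainable. Many different joint motions can produce the same footfalls and ground forces, including motions the model never generated.

The result should be read as a modest preference for the first gait, with a real risk of wrongly rejecting the second. Two changes follow. Drive the preparations directly towards the disputed combined pose, recording whether resistance rises steeply beyond the torques plausible in walking. Then report the first gait as a candidate consistent with measured mobility, keeping the second unless that test excludes it. It is hard to say whether the second will survive, but quite clear that the envelope alone cannot identify the gait the living animal uses.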